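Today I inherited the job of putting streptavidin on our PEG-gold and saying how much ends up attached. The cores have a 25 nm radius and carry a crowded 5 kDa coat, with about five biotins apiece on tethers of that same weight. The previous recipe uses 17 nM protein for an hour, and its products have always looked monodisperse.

I expect the neighbouring chains to conceal these biotins, slowing association to perhaps 10²–10³ M⁻¹s⁻¹. This recipe would then leave most particles bare, even with a hundredfold excess. I will shorten the background to 3 kDa and keep the tethers at 5 kDa.

Uniform size says little about loading, so I will compare initial, blank-corrected capture on a biotin surface against a saturated short-background batch, at matched concentrations and well below the transport limit. Five times the rate ratio estimates the most protein an average particle carries, assuming proportional capture.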